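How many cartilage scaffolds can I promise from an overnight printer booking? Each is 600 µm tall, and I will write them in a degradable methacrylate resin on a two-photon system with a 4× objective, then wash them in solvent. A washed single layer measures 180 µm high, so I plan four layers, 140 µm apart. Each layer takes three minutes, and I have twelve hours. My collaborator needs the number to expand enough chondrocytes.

Don't promise sixty yet. Single-layer height can overstate usable spacing roughly fivefold, so you might get nearer twelve to fifteen. Overlapping layers can still wash out short, warped or absent, and extra power or slower scanning is unlikely to save them.

Print full-height blocks at spacings from 10 to 140 µm, develop them like the scaffolds, and measure them from the side. Take the widest spacing that reliably preserves shape and height, since the factor varies between setups. Then increase scan speed while blocks stay sound, and calculate your yield from that recipe.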